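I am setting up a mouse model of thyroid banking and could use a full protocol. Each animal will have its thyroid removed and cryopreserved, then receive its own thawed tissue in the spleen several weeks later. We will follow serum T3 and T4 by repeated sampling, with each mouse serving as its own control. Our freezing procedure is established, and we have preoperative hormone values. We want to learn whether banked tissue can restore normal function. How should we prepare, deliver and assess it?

Your most important decision is fragment size, so settle it before freezing. It is natural to mince to 0.2–0.3 mm for oxygen diffusion, but the spleen reconnects a graft's blood supply in roughly two days. Expect 0.2 mm pieces to be lost and 0.5–0.7 mm pieces to persist. The likely, though unproven, reason is that a tiny piece consists mostly of damaged surface.

1. At thyroidectomy, cut each lobe into about three and trim the pieces to 0.7 mm, then bank them. The spleen is too thin to hold bigger ones safely.
2. One week before reimplantation, relocate the spleen beneath the skin, preserving its vessels.
3. Thaw the tissue and suspend 1.5 mg, about four to eight pieces, in 75–100 µL of 0.75% hyaluronic acid. Record the actual mass if an animal yields less. Neither this carrier nor the relocation is known to be essential.
4. Deliver the pieces through a 20G needle. Its bore is around 0.6 mm, but they change shape as they pass, so do not recut them.
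5. Should pilot animals bleed, change to 0.5 mm pieces and a 23G needle.
6. Follow T3 and T4 for sixteen weeks. Fresh grafts should normalize them in about four, but frozen tissue starts slowly and may need the longer period to catch up.
7. Remove the spleen and measure the hormones again. A fall identifies the graft as their source.
8. Section that spleen serially, counting follicles every 50–75 µm and noting colloid, epithelial integrity and necrosis. If you collect any spleens early, allow for an initial dip in counts before they climb between weeks two and eight.

Treat 0.7 mm as a practical upper limit for the mouse spleen rather than an established optimum. Support is limited, needle injury may contribute to the loss of small pieces, and other groups' results are mixed. Check it with your own thawed tissue by piloting several sizes at equal mass.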